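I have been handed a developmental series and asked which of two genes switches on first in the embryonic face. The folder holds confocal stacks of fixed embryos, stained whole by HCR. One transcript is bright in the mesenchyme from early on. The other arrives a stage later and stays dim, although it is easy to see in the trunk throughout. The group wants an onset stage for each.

The proposed order rests entirely on the dim gene being absent from young faces. That is my least reliable observation, because whole mounts can miss weak expression in dense mesenchyme and create a lag. Trunk signal only tells me that the probes work in the trunk. A face that stayed dark with more probe would settle nothing either.

I need both dates from fresh-frozen sections. I will stage embryos by morphology, freeze the unfixed heads in OCT, and cut 12–20 µm serial sections across the entire region. After about 15 minutes in cold 4% paraformaldehyde and an ethanol series, the slides go through HCR, with the dim gene in a low-autofluorescence channel.

A positive must exceed no-probe background on neighboring sections in several embryos, at constant confocal settings. I will revisit the supposedly empty stages and continue backward until the sections are empty too. My report will give earliest detection and preparation, with a tie described as unresolved. Support for this precaution is narrow and qualitative, so matching my sections against the existing stacks will show whether it matters here.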